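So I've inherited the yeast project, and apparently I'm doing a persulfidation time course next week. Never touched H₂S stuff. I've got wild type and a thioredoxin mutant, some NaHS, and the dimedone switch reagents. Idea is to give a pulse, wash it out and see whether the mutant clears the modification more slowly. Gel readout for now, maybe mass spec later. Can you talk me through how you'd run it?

I'd start with a wild-type pilot at 0.1, 0.5 and 1 mM NaHS, then use the lowest dose giving a clear rise. Brief sulfide pulses give mixed results in mammalian cells, so check yours against vehicle and a polysulfide control (try 200 µM Na₂S₄). If only polysulfide works, pulse with that.

1. Pulse both strains at OD600 0.6 for 15 minutes in capped tubes. Dissolve NaHS just beforehand and work in a fume hood, as H₂S is toxic.
2. Filter, wash and resuspend in warm medium.
3. Collect five OD units before treatment and 0, 5, 15, 30 and 60 minutes after washout, quenching in cold 10% TCA.
4. Bead-beat, acetone-wash, and block in neutral SDS buffer with 5 mM NBF-Cl (37°C, one hour). Avoid DTT.
5. Precipitate, label with your dimedone probe and Cy5, and include a minus-probe control.

Compare the decay of Cy5/NBF fluorescence above each strain's own baseline across three cultures, freezing spare blocked protein for mass spec.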